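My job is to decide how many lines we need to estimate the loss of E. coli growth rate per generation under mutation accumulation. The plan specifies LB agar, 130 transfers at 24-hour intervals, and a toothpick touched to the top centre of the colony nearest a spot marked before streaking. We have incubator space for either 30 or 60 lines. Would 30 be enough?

The usual fear is unconsciously choosing big colonies, but the spot takes care of that. What catches my attention is that one fixed zone stands in for everything. If cells differ between zones, every replicate misses the same kind. It's like skimming for fat cells grown from marrow, which can sink, probably because they aren't yet fatty enough: skimming more tubes won't recover them.

We'd be missing the rim. Centre-derived lines become slower and more stress-tolerant than rim-derived ones, probably through selection under starvation. Sixty lines would only give me a more precise overestimate of the loss.

So I must stop the toothpick from selecting before I settle replication. We'll take up the whole colony, vortex it in 1 mL of sterile buffered saline until evenly dispersed, and propagate from that. Occasional viable counts will give cells per colony, N, and about log₂N generations per transfer. I'll choose between 30 and 60 using the variance among pilot lines transferred this way.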